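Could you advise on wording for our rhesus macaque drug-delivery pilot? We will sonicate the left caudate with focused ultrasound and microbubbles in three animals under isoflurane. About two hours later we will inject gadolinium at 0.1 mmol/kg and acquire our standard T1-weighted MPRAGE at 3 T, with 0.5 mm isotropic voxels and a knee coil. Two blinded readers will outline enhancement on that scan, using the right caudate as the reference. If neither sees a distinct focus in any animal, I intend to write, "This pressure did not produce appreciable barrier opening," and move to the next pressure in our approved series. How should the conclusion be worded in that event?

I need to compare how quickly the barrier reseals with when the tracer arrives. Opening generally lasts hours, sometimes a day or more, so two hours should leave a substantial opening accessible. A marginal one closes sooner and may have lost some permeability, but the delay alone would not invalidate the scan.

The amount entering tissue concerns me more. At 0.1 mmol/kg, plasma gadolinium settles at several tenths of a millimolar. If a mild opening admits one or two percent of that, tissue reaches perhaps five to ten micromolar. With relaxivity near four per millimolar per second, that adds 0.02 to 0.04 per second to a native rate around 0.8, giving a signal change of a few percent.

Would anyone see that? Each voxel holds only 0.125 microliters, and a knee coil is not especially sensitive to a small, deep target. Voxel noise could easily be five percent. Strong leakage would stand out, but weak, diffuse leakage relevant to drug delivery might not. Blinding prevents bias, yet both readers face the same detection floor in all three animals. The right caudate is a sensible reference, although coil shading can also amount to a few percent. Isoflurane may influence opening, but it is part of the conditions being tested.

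What if that detection floor belongs partly to the sequence? My estimate treated all T1-weighted images alike, but MPRAGE emphasizes anatomy, and gray matter that gains gadolinium shifts toward the appearance of nearby white matter. Bright vessels add to the confusion. With a T1-weighted turbo spin echo such as SPACE, the background is more even and moving blood loses signal along the echo train.

My arithmetic cannot tell me whether that is enough to overcome the noise. That part has been observed experimentally: at this voxel size, with a knee coil, leakage that is hard to distinguish on MPRAGE can appear as clear foci on SPACE. The evidence is sparse and findings vary among labs, so I would check by viewing both scans from each session side by side.

I would write, "MPRAGE showed no distinct focus, but may miss caudate opening at this pressure." Add post-gadolinium T1-SPACE (TR 700 ms, TE about 6.4 ms) and base the blinded reading on it. Only if that is also negative would I report no detectable opening and raise the pressure.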